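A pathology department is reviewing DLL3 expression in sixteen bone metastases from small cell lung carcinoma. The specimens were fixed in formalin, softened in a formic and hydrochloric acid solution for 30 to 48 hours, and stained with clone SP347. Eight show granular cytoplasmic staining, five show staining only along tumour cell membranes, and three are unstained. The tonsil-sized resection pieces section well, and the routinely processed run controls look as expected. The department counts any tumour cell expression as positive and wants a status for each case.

Report the five membranous-only cases as "indeterminate, possible decalcification artefact", and release only the eight with granular cytoplasmic staining as positive. It is tempting to count all thirteen, on the grounds that acid destroys antigen and whatever survives must be real. However, a day or two in strong acid can both weaken true SP347 staining and give negative cells a false membranous signal, even after formalin fixation.

Begin by confirming the decalcifier's composition and the exposure time for each block. Then record cytoplasmic and membranous staining separately. Genuine expression is typically granular and cytoplasmic, sometimes with a membranous component. Withhold membranous-only cases after prolonged strong acid however many cells stain. Do not call them negative, because true signal may have been erased. That possible loss should also be noted for the three unstained cases.

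Resolve each held case on fresh sections of undecalcified tumour, or tumour decalcified by a validated gentle process, ideally from the same lesion. Restaining the original block cannot reverse the damage, and controls that never entered the acid cannot reveal it.

To validate a process, put known negative, low-expressing and higher-expressing material through it in replicate, at the exposure times actually used. Compare this with matched material given only 24 hours in neutral buffered formalin. Have two readers calculate H-scores, which run from 0 to 300:

H-score = 1 × percent weak + 2 × percent moderate + 3 × percent strong cells.

Check localisation too, since the score ignores it. Accept the process only if negatives stay negative, low expressers remain detectable, the pattern is preserved, and score shifts are comparable to replicate and reader variation. Formic acid/sodium formate at pH 2.2 is a reasonable candidate.

The evidence is limited to cell lines and one antibody. It supplies no tissue false-positive rate or correction factor, and it does not cover short exposures or EDTA.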